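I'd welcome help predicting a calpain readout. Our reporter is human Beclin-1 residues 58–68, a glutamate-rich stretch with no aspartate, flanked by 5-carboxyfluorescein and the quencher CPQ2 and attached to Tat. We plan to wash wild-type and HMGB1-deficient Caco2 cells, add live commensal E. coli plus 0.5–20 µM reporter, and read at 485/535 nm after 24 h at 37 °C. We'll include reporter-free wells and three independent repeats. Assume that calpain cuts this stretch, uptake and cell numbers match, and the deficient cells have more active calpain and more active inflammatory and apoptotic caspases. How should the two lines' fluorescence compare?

Let's draw the peptide with fluorescein at one end and quencher at the other. Any cut between them gives light, so we should ask whether the extra caspases could supply it. Caspases strongly prefer to cut after aspartate, and this stretch has none. Some can cut after glutamate, but much more slowly and in a suitable sequence context. To rival calpain on a known calpain substrate, that weak activity would need to be present in great excess, so we expect a minor contribution.

We also have live bacteria for 24 hours. They may cleave some reporter and acidify the medium, which dims fluorescein. Both lines receive the same inoculum, however, so this should mainly add background or shrink the signal. Reversing the comparison would need a substantial pH difference between lines, which matched cell numbers give us little reason to expect.

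We therefore expect higher background-subtracted fluorescence in the HMGB1-deficient cells, mainly reflecting their greater calpain activity. The gap should be clearest where signal is well above background and reporter is not exhausted, and its size need not equal the fold difference in enzyme activity. A calpain inhibitor should narrow it.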